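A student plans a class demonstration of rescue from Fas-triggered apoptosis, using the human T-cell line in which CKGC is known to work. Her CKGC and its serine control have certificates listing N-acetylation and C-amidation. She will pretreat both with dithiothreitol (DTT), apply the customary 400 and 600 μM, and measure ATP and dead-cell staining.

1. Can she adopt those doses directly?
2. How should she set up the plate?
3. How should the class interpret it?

1. Match the certificate to the material for which the doses are known. Hers lists both caps, and capped CKGC pretreated with DTT protects this line, so she can adopt them directly.

Borrowing a dose becomes risky when someone orders by sequence alone and receives free ends. That form reportedly causes serious cell damage, which is why buyers should specify both modifications. An uncapped stock would need a preliminary plate on its own at 10–600 μM, with viability near 90% of vehicle or above at the intended dose. Her stock is capped, so that extra plate is unnecessary.

2. She should incubate each peptide with DTT in water for 30 minutes at 37°C. This matters for her readout, because without it capped CKGC lowers dead-cell staining only modestly and leaves ATP unprotected. The recipe gives 4.5 μM DTT for the incubation and 0.2 μM in culture, although the unit is questionable because that would leave most oxidized peptide unreduced. She should write down the amount used and give all controls the same final concentration.

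She then seeds replicate wells at equal density for unchallenged vehicle, Fas with vehicle, Fas with CKGC at each dose, and Fas with the serine control at each dose. All groups receive the same exposure time before ATP measurement and staining.

3. The class can read it in the ordinary way. Students should divide each ATP signal by that of unchallenged vehicle and compare the peptide groups with Fas plus vehicle. Protection sets in at about 400 μM, and at 600 μM they should expect ATP close to the unchallenged value, with fewer stained cells than Fas alone produces. The serine version does not protect, which illustrates that the cysteines are required.

Her peptide, preparation and cells all fit the known conditions, so she should run the demonstration at 400 and 600 μM as planned.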